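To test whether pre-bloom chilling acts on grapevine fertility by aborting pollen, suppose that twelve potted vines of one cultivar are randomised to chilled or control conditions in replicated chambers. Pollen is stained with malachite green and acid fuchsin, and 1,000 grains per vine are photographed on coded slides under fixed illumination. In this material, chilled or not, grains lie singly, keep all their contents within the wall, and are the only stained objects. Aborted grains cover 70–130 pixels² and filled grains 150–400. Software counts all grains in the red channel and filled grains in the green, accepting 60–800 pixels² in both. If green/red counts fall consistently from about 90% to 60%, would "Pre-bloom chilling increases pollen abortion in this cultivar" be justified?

Your claim depends on a grain missing from the green count really being an empty grain, so the first thing to consider is how each kind appears. Malachite green stains the wall, which absorbs red light, while acid fuchsin stains the cytoplasm, which absorbs green. Both kinds of grain have walls and only filled grains have substantial cytoplasm, so your channel assignments make sense.

Could chilling make a filled grain disappear from one count, or appear twice in the other? Burst grains could lose their cytoplasm or leave stained blobs, but yours keep their contents within the wall. Clumps could merge several grains into one object, and debris could inflate the total, but your grains lie singly and nothing else stains.

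The size filter could discard shrunken grains, yet the smallest aborted grain, at 70 pixels², clears the lower limit of 60, and the largest filled grain is well below 800. That window would also admit aborted grains in the green channel, but they lack the stained cytoplasm needed to register as filled. If a few did register, they would tend to hide abortion. A filled grain's stained area, meanwhile, would have to fall below 40% of even the smallest filled outline to be rejected on size, which is hardly a normally filled grain.

That leaves differences in handling or growing conditions. Fixed illumination and coded slides guard against biased imaging, while randomisation and replicated chambers separate chilling from vine and chamber effects. Counting error with 1,000 grains is only one or two percentage points per vine, against a difference of thirty.

A fall that is consistent across the replicate chambers would therefore mean that aborted grains rose from about 10% to 40%. Whether this reduces fruit set is a further question, but "Pre-bloom chilling increases pollen abortion in this cultivar" would be justified as written.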